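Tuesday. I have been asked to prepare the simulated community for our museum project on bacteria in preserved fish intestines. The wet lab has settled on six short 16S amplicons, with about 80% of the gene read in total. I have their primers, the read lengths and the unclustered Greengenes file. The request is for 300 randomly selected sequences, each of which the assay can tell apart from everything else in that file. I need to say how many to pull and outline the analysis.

My instinct is to pull 450, but that treats coverage as if it predicted uniqueness. What matters is whether each sequence has even one relative matching it at all the positions we read. In a file this dense, most do. I should expect roughly 40% to qualify, so 450 would leave me with only about 180.

That rate has a narrow basis, just one panel on one database, so I will count ours.

First I will settle the input: distinct sequences only, with up to three ambiguous bases expanded and anything worse removed. Then I will run our primers computationally over the whole file, permitting about two mismatches each. I must cut off the primers and any bases beyond the reads, or I will credit us with information we never get.

Each entry gets a six-part key, with a special marker wherever a region fails to amplify. My p is the proportion of entries that yield a product and whose key occurs once. Building the keys one region at a time will also tell me which amplicons earn their place.

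For 99% confidence I need the lowest N satisfying Np − 2.33√(Np(1−p)) ≥ 300. That comes to about 860 if p is 0.39, or 960 if it is 0.35. I will pencil in 960 until I have the count, because the square-root term only covers sampling luck. Afterwards I will look up every pick in the full key table and check that about Np passed.

The analysis will split reads by primer and fit one maximum-likelihood abundance vector across the regions, leaving identical profiles grouped. On a mock community I will record precision, recall and per-organism ambiguity, exp(−Σ q ln q), with q the normalised candidate frequencies. However much that improves, I should warn the team that many real organisms will still come back as groups.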